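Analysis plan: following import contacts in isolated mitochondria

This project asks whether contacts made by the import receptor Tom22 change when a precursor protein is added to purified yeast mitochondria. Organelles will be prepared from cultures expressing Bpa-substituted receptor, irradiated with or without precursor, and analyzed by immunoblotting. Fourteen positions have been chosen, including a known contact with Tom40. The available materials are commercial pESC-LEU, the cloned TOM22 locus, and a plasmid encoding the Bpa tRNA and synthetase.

Inactivate the leucine tRNA gene in pESC-LEU before building any amber construct. This gene accompanies the LEU2 marker and is reported to impair Bpa incorporation severely. Incorporation occurs while the cells grow, so purifying mitochondria afterward cannot undo the loss. With the commercial backbone, cross-links could be too faint to compare between conditions.

First, locate the gene, which may be unannotated, beginning 463 nucleotides before the LEU2 start codon. After establishing that HpaI and SfoI have no other sites in the plasmid, excise the segment between them, purify the blunt-ended backbone, and close it with ligase. Use inverse PCR that spares the LEU2 promoter if the digest is unsuitable. Accept a clone only when its junction sequence is correct and it supports growth in leucine-free medium.

Second, replace the galactose promoters with TOM22 under its native promoter. Append a C-terminal triple FLAG tag and a non-amber stop. Keep this parent as a control, and give each derivative one amber codon.

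Third, pilot a few positions with and without 0.5 mM Bpa. Treat appreciable full-length receptor in unsupplemented cultures as readthrough, and do not accept complementation as evidence of incorporation. Include one position on the unrepaired backbone as well, because the interference has been described only qualitatively and its size here is unknown. Inspect any substitute LEU2 vector for the gene, although an effect at low copy number remains untested.

Fourth, irradiate the mitochondria on ice at 365 nm, taking about 54 kJ per square meter over 15 minutes as the starting dose. Require a Tom40 adduct that depends on both Bpa and light before extending the panel or interpreting negatives.

Finally, compare the shifted fraction of receptor with and without precursor at each position. A lost band may reflect only a small movement, since the reach of Bpa is about 3 angstroms.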